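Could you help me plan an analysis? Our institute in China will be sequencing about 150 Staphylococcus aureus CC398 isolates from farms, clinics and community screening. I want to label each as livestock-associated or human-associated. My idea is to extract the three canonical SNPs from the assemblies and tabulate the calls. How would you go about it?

These calls come from variants inherited along one branch, the classic European and North American livestock lineage. Isolates outside it read "human" whatever their host. In China that includes most livestock isolates, chiefly members of a separate, mostly animal clade, so your table would undercount livestock association.

Keep the livestock calls, and rename the others "outside the classic livestock clade". Then build a recombination-masked tree of your isolates, classic livestock references and regional animal and human genomes. Include methicillin-susceptible genomes, since they make up most of the regional clade. This tree separates the farm and hospital groups that the SNPs merge.

Screen for scn, chp, sak and tet(L), and map the genes and hosts onto the tips. An incomplete immune evasion cluster plus tet(L) supports the regional clade or a similar one, while a complete cluster fits a human source better.

The clade is known from genomes available by 2019, so use your known animal isolates to measure how common it is locally. Assign host association by clade, with the genes as support.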